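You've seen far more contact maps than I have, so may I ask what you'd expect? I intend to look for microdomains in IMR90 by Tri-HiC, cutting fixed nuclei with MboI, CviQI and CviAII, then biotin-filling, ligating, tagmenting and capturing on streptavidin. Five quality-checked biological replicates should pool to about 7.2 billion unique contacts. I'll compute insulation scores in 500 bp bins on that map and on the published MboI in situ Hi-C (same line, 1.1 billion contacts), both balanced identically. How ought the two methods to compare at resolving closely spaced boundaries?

I'd start with what in situ Hi-C was built for: fixed mammalian nuclei, read at kilobase scales and above. It relies on enzymes reaching the chromatin, on ends that can be labelled, and on each bin containing cut sites. IMR90 nuclei suit the first requirement. The added enzymes leave TA and AT overhangs, which take biotin-dATP just as GATC does, and ordinary CpG methylation shouldn't obstruct them.

The third requirement is where MboI struggles. It cuts human DNA roughly every 400 bp, unevenly, so I'd estimate that around a third of 500 bp bins have no site. Balancing can even out coverage, but it cannot recover positions within a fragment. Three enzymes bring the average spacing to roughly 100 to 150 bp, giving most bins several potential ends even with incomplete digestion.

Could the apparent improvement just come from your 6.5-fold greater depth? That would reduce counting noise about 2.5-fold, enough to help with weak boundaries. To explain the whole advantage, though, counting noise would have to be MboI's only important limitation. Insulation scores pool many near-diagonal contacts, the best-populated part of the map, and extra reads cannot subdivide long fragments. I therefore expect depth to enlarge an advantage that already exists.

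I'd expect Tri-HiC to give sharper, better-localised insulation minima and to separate boundaries roughly one to a few kilobases apart that MboI Hi-C merges or loses in noise. The two should largely agree on strong, widely spaced boundaries. To measure the method's own contribution, downsample to 1.1 billion contacts, check that short-range cis counts are comparable, and use identical insulation windows. Some weak calls should disappear, while the sharper resolution should persist.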